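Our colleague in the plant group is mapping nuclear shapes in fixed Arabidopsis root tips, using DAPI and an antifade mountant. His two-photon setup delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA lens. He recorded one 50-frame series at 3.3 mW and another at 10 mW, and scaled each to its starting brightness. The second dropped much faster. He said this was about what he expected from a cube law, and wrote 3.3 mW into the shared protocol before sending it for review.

He should choose the power by comparing bleaching at equal photon counts, using rates measured on his roots. Fifty frames at 10 mW collect several times more light than he needs, and scaling the curves hides that benefit.

A steeper curve also does not establish a cube law. For fixed, mounted DAPI with this excitation, a reasonable expectation is a bleaching exponent b above 1 but no greater than 2, with a signal exponent s of about 1.7. Raising power by a factor r multiplies fading by r^b, required frames by r^(−s), and dose per image by r^(b−s). His threefold increase should therefore fade nuclei 3–9 times faster, well short of 27, while eight to ten frames replace fifty. The dose would be roughly unchanged, at about 0.5–1.4 times.

He should allow for the high end or beyond, because saturation is likely at 10 mW. A signal gain of only five could bring the dose to 1.8 times. These figures are calculated from sparse evidence and may differ in roots, so the protocol should wait for the following check.

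Using stained roots in his usual mountant, he should plot signal per frame, S, against power at the specimen on logarithmic axes, and fit s below any bend. On returning to low power, restored brightness points to saturation and a lasting deficit to bleaching.

He should then follow fading in untouched fields at 3.3, 5, 7 and 10 mW, correcting for laser drift. Fitting each rate per frame, k, with initial slopes for nonexponential curves, gives b from log k against log power. The quickest setting with tolerable k/S wins, and 1 − exp(−kN) predicts exponential loss over N frames.

Lastly, he should examine count-matched images for lost signal, damage and altered nuclear shapes. The protocol should require fresh measurements for live roots or a different wavelength, dye, mountant or pulse regime.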